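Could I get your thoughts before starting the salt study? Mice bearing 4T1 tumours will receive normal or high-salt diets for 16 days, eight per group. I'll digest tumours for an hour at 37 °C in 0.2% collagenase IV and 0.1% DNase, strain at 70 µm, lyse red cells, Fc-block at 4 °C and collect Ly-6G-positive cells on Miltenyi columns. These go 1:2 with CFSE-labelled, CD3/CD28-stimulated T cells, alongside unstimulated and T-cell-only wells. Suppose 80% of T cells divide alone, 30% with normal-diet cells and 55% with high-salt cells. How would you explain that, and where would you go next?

I'd read that as high salt making the tumour's Ly-6G-positive cells less suppressive, cell for cell. Normal-diet cells cut division by 50 percentage points and high-salt cells by 25, so suppression falls from about 63% to 31%. Since you add equal numbers, reduced recruitment to the tumour wouldn't explain it.

Could dead cells or contaminants from the digest and columns account for the gap? As a rough estimate, the high-salt fraction would need to contain only half as many live granulocytes, consistently across mice. But 4T1 tumours are rich in these cells, Ly-6G selection enriches them well, and both groups go through the same preparation. Ordinary carryover would affect both similarly, so it is an unlikely source of a difference this large. I'd record purity and viability as usual and go ahead.

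Next I'd titrate the suppressor-to-T-cell ratio, say from 1:1 to 1:8, to measure the loss of potency, treating each mouse as one replicate and measuring interferon-gamma alongside CFSE. Then I'd look at arginase-1, iNOS and reactive oxygen species to see which suppressive machinery has changed. Exposing normal-diet cells to roughly 40 mM extra NaCl, with an osmotically matched mannitol control and a wash before coculture, would test whether salt acts on them directly. Finally, if the diet also slows tumour growth, Ly-6G and T-cell depletion would test whether that benefit depends on these populations.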